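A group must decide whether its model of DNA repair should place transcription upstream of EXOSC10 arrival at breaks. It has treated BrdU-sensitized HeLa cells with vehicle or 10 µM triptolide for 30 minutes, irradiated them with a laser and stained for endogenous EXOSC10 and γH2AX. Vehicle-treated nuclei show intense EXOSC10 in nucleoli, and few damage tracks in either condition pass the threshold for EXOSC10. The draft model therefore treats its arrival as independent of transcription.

A scored stripe arises when enough free protein accumulates to be seen beside the nucleoli. Roughly, signal equals free pool times recruitment efficiency. Nucleolar storage probably keeps that pool small, so both conditions look negative whatever their efficiency. Testing the model therefore requires enlarging the pool while preserving recruitment. Give both groups 40 nM actinomycin D for one hour before irradiation, releasing EXOSC10 through preferential polymerase I inhibition. Much higher doses inhibit polymerase II and impair recruitment in the control too. Confirm equivalent release, then compare triptolide with vehicle. Fewer positive tracks would support transcription dependence.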